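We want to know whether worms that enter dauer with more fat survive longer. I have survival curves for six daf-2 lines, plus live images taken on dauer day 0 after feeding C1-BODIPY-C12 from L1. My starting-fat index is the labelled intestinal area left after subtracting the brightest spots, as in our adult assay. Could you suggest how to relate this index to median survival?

Rebuild the index before fitting anything, because it probably omits much of the fat. Subtracting bright spots removes suspected gut granules in adults, but in day 0 daf-2 dauers those spots are mostly lipid droplets. A line with abundant bright droplets could therefore score as lean and distort the relationship with survival.

First, image your daf-2 background with and without glo-4, which removes gut granules, matching dauer age, labelling and exposure. If the bright pattern remains, recalculate each worm's index as total droplet area, including bright objects, divided by intestinal area. Check that fixed Oil Red O reproduces the differences among your lines. If glo-4 abolishes the pattern, the spots were probably granules, so build the index from fixed staining.

Then plot each line's mean index against its median survival, treating the line as the unit of analysis. Six points can suggest an association but cannot establish cause. If you later follow fat depletion, repeat the glo-4 control at those ages, since the day 0 assignment may not hold in older dauers.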